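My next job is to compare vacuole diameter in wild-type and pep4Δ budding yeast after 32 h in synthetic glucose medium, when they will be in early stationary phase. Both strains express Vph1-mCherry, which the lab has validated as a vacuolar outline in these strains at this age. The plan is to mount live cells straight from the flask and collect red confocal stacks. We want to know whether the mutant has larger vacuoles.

I should image both strains promptly at 32 h, using the Vph1-mCherry they already carry. The outline comes from a protein resident in the vacuolar membrane, and its validation covers the genotypes and culture age I will be using.

The combination of pep4Δ and early stationary phase did make me pause. With FM4-64, that mutant falls behind wild type, and many of its cells still have dye on the surface and in spots three hours after the wash. If I were staining, I would begin with a 3 h chase and inspect each strain before believing the outline. But that delay concerns a dye travelling inward from the plasma membrane. Nothing has to make that journey after I take my samples, so a wait would only leave me with older cells.

I will mount each sample in its own medium, use identical acquisition settings, and measure every vacuole at its widest section with the strain names hidden. The cells go directly from flask to microscope, as planned.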